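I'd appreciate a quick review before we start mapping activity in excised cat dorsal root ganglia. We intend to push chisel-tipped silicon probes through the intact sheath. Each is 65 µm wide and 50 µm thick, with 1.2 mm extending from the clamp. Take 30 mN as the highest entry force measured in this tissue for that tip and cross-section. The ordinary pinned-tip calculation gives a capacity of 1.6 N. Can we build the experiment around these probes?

Yes, you can. The pinned-tip calculation gives false comfort in this tissue when shanks are thin, around 11–15 µm, and their calculated margin is only about three- to fivefold. Those often buckle or break on the sheath. Your margin is more than fiftyfold, and it is taken against the highest force measured in the target tissue.

Your arithmetic is right, too. The cross-section gives I = wt³/12, or about 6.8 × 10⁻¹⁹ m⁴. With E = 169 GPa, L = 1.2 mm and K = 0.7, the buckling load π²EI/(KL)² is 1.6 N. Even a tip with no sideways restraint would lower that only about eightfold, leaving nearly 200 mN, which is over six times your largest entry force. The assumption about the tip therefore cannot change your decision.

The plan needs no redesign or extra qualification. Clamp the probes with 1.2 mm exposed, mount the ganglia as you normally do, advance to recording depth and begin your mapping.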